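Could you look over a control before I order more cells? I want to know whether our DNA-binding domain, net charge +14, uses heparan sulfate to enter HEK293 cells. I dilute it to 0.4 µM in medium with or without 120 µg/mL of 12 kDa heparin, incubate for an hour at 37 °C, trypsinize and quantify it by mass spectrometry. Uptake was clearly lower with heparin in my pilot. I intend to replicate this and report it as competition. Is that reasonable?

Yes, it is. Heparin becomes hard to interpret when the protein approaches or exceeds the number of binding sites on long chains. With protein in excess, large aggregates can form and uptake can even rise, probably through endocytosis.

Your concentrations put you far from that range. You have 120/12 = 10 µM chains against 0.4 µM protein, which is 25 chains for every protein molecule. Each chain could hold roughly four proteins, taking its charge of about 55 over your 14. A competition control should have no more than a third of that capacity, about 1.3 proteins per chain, and you have 0.04. The ordinary reading applies, so proceed as follows.

1. Keep both concentrations as they are, and prepare the two conditions from the same protein stock in the same medium. Add the heparin solvent to the wells that receive protein alone.

2. Seed the cells at equal density, and include untreated wells to establish the background signal.

3. Incubate the conditions side by side for an hour at 37 °C, as in the pilot.

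4. Wash and trypsinize every well identically, so that protein stuck to the surface is not counted as internalized.

5. Quantify the domain and normalize to cell number or total cell protein. Confirm that cell recovery and viability are similar between conditions.

6. Repeat on separate days with independent cultures, choosing the number of repeats from your assay's variability. Report uptake with heparin as a fraction of its matched control, with a confidence interval, and state both concentrations and the chain mass.

If the decrease holds, report that soluble heparin competes for the domain, consistent with entry through surface heparan sulfate. Should you later want to claim that the cells' own heparan sulfate is required, heparinase treatment or deficient cells would test that. You can order the cells for the experiment you planned.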